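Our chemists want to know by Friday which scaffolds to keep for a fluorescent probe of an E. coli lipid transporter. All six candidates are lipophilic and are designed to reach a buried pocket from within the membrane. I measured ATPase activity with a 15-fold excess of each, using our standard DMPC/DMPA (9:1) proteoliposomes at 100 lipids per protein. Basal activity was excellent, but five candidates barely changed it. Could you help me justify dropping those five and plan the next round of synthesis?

Keep all five for now, because your lipids may have hidden good inhibitors. A compound taking this route can require roughly 30 times the dose in DMPC/DMPA that it needs in native-like lipids, perhaps because it enters that bilayer poorly. Near-control activity at 15-fold is therefore unsurprising even for a tight binder, however healthy the enzyme.

Prepare POPE/POPG (4:1) proteoliposomes alongside your standard ones, both at 100 lipids per protein, and confirm basal activity. Titrate all six candidates from equimolar to at least 300-fold, with an hour's preincubation at room temperature. Normalize each series to its own solvent control.

Distrust inhibition seen only at the top. With R compounds and L lipids per protein, the membrane mole fraction can reach R/(R + L), here 75%, where aggregation or bilayer damage could lower activity.

Choose scaffolds from their ranking in the mixture that permits low-dose inhibition. Do not simply rescale your existing numbers, since the factor has little evidence behind it and may differ among scaffolds. If Friday comes first, report the five as unresolved.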